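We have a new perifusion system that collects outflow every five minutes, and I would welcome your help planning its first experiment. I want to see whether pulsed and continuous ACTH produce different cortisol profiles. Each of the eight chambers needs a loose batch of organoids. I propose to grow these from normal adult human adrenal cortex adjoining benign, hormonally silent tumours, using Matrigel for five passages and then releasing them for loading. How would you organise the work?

Change the expansion stage, because it determines whether you have anything to load. Embedded in Matrigel, primary adult human adrenocortical cells grow adherently, and you will lose most of them when you passage. Grown without matrix, they aggregate into passageable organoids, made mainly of cortical cells, whose cortisol secretion rises with ACTH.

Begin by coating 24-well plates for 2 hours at room temperature with 1.6% Pluronic F-127 in PBS, followed by two PBS washes. Dissociate the cortex with collagenase I, filter at 70 µm, and put 30,000 cells in each well. Use supplemented advanced DMEM/F-12 organoid medium, starting with R-spondin1 at 500 ng/mL, WNT3A at 200, EGF at 50, FGF10 at 100, FGF7 at 25 and FGF2 at 50. Feed every 3 days for up to 10 days.

Shorten your schedule too, as the rapid growth lasts only until about passage three. Count the cells whenever you split them, and reserve the instrument for passage two or three. Then divide the floating organoids evenly among the chambers, giving four pulsed ACTH and four continuous ACTH.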